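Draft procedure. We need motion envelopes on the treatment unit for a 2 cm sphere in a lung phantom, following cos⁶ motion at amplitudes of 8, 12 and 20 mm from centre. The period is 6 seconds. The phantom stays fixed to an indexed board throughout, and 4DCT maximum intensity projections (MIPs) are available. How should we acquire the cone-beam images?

Comments. Setup drift between runs is a natural concern, but the indexed board covers it.

The choice turns on capturing places that the object occupies only momentarily. A short acquisition sees these from few directions and renders them too faintly to contour. Your sphere favours exhale, so a fast scan could hide its inhale travel and understate the envelope.

On 6-second scans, this failure is sudden. The contour matches the MIP up to 10 mm, whereas from 15 mm it holds near 1.2 times the static volume, 40% of the MIP at best. Choose the scan by amplitude.

1. At 8 mm, use the 6-second mode with metal artifact reduction off.
2. At 12 mm, acquire both 6-second and 60-second scans, since the transition cannot be interpolated.
3. At 20 mm, use the 60-second mode.
4. Contour at −600 HU, remove artifacts in a fixed lung window, and accept only volumes within about 1 cc of the MIP.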